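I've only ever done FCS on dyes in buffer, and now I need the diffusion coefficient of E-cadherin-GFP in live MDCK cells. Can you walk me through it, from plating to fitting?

I'd use line-scanning FCS across a cell junction. E-cadherin diffuses so slowly that a parked beam mostly reports bleaching and membrane movement.

1. Plate cells on #1.5 glass-bottom dishes two or three days ahead, keeping junction age consistent. Use a dim stable line, or transfect with little DNA 24 hours before measuring. Include untransfected cells and a membrane-anchored GFP control.

2. Switch to phenol red-free medium with 25 mM HEPES and equilibrate at 37 °C.

3. With a water immersion objective and a 1 Airy unit pinhole, calibrate the waist w and structure parameter S using Alexa 488, correcting its diffusion coefficient for temperature.

4. Choose dim, straight, upright junctions without puncta. Start around 1 to 2 µW of 488 nm light at the sample.

5. Scan a 5 to 10 µm line perpendicular to the junction at 1 to 2 kHz for three to five minutes, in photon-counting mode. Collect 15 to 20 cells on each of three days.

6. Align the lines to remove membrane movement, sum the membrane pixels in each, correct for gradual bleaching and correlate. Discard traces with bright vesicles.

7. Fit G(τ) = (1/N)/√[(1 + τ/τD)(1 + τ/(S²τD))], with S fixed, since a vertical membrane cuts the focus lengthwise. Then D = w²/(4τD). GFP blinking is mostly too fast to matter here.

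Expect roughly 0.01 to 0.1 µm²/s, or diffusion times around 0.1 to 1 s. Repeat at half power, and if τD lengthens, bleaching is inflating D.

If you only have point FCS, try the basal membrane with several 60 s runs. This measures nonjunctional cadherin. Fit a standard 2D model with microsecond blinking. An extra decay near 1 ms may be tagged protein inside the cell. If it slows when you double the pinhole diameter, it is diffusion, so add a fast 3D component and take D from the slow one.

FCS misses immobile molecules, which can be a large share at mature junctions, so run FRAP alongside. It is also your fallback if the cells are too bright.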